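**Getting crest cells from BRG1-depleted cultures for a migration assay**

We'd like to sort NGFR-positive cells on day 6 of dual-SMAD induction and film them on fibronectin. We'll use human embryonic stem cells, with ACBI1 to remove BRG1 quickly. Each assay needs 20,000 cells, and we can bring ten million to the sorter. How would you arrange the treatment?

**Best answer**

Sorting losses are what people usually fear, but ten million cells leaves ample margin even if only a few percent qualify. I'd concentrate on the fact that your product depends on a protein being out of action when a fate signal arrives.

Cells can begin answering a signal while a degrader is still working, or while chromatin still reflects the protein that has just disappeared. Some such lag probably explains why ACBI1 is so sensitive to scheduling here. If you first add it with the induction medium, expect little or no gain in NGFR over vehicle. You'd have next to nothing to film, and might blame the compound or the antibody.

So give the degrader a full day's lead, fast though it is. Put 0.5 µM into the pluripotency medium on day −1, with a DMSO control. On day 0, check spare wells for BRG1 loss and retained OCT4 and NANOG. Plate 200,000 cells/cm² on Matrigel in induction medium with compound and 10 µM Y-27632, and supply fresh compound daily. Budget for a little under a tenth being NGFR-positive on day 6.

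Before scaling up, map your line's window by varying the start and the washout in separate arms. Pretreated cultures washed on day 2 or 3 should match continuous dosing, and let BRG1 return before you film.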